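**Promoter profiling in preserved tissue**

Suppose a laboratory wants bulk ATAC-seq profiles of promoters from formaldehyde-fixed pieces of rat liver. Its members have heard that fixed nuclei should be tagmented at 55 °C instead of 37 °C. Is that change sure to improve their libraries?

No, although it is the right starting point. In lightly fixed human B cells, 55 °C increases transcription start site enrichment around 1.5-fold and raises the mitochondrial share of reads; in native nuclei, enrichment falls. Whether fixed liver gains similarly is unsettled.

Prepare replicate libraries at each temperature from one fixed sample, sequencing about 1 million reads apiece. The anticipated outcome is greater enrichment at 55 °C with a similar fraction of reads in a shared peak set. On seeing that, with an affordable mitochondrial share, the laboratory should use 55 °C for the remaining livers.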